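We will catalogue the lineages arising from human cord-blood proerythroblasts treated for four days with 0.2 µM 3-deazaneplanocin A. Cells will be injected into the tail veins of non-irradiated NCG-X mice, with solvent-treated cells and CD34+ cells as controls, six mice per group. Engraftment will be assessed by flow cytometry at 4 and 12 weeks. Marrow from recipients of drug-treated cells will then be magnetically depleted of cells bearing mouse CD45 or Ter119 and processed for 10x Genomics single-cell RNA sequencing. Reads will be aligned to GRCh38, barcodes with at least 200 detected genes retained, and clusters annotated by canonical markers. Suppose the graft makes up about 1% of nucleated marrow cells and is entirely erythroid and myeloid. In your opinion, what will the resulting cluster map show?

The map will probably show the true human erythroid and myeloid clusters alongside clusters of mouse cells, which could be mistaken for additional human lineages.

At 1% engraftment, even removing roughly 95–99% of mouse cells leaves about one to five for every human cell. Mouse stromal cells, endothelium and some erythroid and megakaryocytic precursors also carry little CD45 or Ter119, so they escape depletion. Aligning only to GRCh38 does not exclude them. A fraction of their reads will map to conserved human genes, enough for many RNA-rich cells to pass a 200-gene threshold. They will tend to form separate, low-complexity clusters, and conserved markers could earn them labels such as progenitor, megakaryocyte or stromal cell. The drug would then appear to have conferred broader potential than it did, and controls assessed only by flow cytometry would not reveal the source.

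Align to a combined human and mouse reference, retain barcodes with overwhelmingly human transcripts, and remove mixed doublets before clustering. Confirm any unexpected lineage with human-specific antibodies.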